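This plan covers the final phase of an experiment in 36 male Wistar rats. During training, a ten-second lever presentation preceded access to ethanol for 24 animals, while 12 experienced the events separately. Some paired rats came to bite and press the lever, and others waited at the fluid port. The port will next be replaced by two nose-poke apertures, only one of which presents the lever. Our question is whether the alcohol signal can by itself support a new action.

Testing will span four consecutive days, because an initial test can miss conditioned reinforcement by an ethanol cue. Preference may emerge late, fade again, and involve only sign-trackers, so these lever-directed rats will be identified in advance.

No ethanol will be delivered. Active pokes will yield 2.5 seconds of lever, every time for the first three and on a variable-ratio 2 schedule afterward. Sessions will last 30 minutes from the first active poke, or 60 minutes without one.

The daily effect will be the paired group's active-minus-inactive difference less the unpaired group's. One model will include group, aperture and session. Holm-corrected contrasts will cover each day and sign-trackers versus other paired rats. Any claim that preference changed will require a direct comparison between sessions.

Brief habituation will not substitute for repetition, since it does not assure a first-day effect, and aperture exploration is only a conjectured cause. Evidence for the delay comes from a single laboratory. Elsewhere, food cues commonly need one session, with no habituation described. Our daily estimates will check which timing applies here.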